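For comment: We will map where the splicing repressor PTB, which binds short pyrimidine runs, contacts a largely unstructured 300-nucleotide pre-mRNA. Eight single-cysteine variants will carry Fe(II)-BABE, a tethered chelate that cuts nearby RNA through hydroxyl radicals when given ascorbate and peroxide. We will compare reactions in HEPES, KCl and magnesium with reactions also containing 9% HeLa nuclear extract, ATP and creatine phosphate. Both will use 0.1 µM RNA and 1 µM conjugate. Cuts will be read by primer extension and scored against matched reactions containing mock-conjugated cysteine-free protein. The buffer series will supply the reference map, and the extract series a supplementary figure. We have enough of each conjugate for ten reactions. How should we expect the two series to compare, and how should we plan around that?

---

My first instinct is that buffer will give the clean map and extract a faint, messy copy. Extract brings radical scavengers, probably including glycerol, along with nucleases and endogenous PTB. How much should each matter here?

A tethered chelate generates radicals very close to its target, so scavengers should suppress distant cuts more than local ones. Catalase could lower the yield, but the extract is only 9%. At that dilution, endogenous PTB probably will not overwhelm 1 µM conjugate. Nuclease cuts and reverse transcriptase stops will appear in the matched mock reactions. I see reasons for weaker bands, but none for writing off the extract.

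Now I should question the buffer series just as hard. There are ten PTB molecules per RNA, at a concentration well above the nanomolar affinities I know PTB to have for good targets. Each has four RNA-binding domains that accept short, rather similar pyrimidine motifs. An unstructured 300-nucleotide RNA offers many such motifs, with no fold to enforce one arrangement and no competitor to cover weak sites. Each labelled domain could therefore occupy many positions. Its cuts would be spread widely, perhaps barely exceeding background anywhere, and different variants could give much the same map. Subtracting the mock cannot fix that, because these would be real tethered cuts from incidental binding.

In extract, other RNA-binding proteins should cover weak sites, extract RNA should absorb spare PTB, and ATP-dependent remodelling and partner proteins may favour particular arrangements. That could concentrate the cutting at the sites relevant to repression.

I therefore expect, with moderate confidence, that extract will give fewer, sharper and more domain-specific cuts, while buffer risks being diffuse or uninterpretable. I would not assign the reference map to buffer in advance. I will first run two variants labelled in different domains under both conditions, spending two of the ten reactions for each, and judge whether their patterns are distinct above mock. Unless that contradicts me, most of the material goes to replicated extract reactions for the main map, with buffer as the supporting comparison.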